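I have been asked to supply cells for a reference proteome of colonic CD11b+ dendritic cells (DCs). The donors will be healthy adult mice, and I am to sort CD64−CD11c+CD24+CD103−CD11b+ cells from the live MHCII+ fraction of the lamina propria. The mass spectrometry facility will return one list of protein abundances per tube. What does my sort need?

A proteome averages whatever I collect, and this gate holds three populations. One consists of macrophages lacking CD64, F4/80 and CD88, so their proteins would enter my DC reference. Dumping CD14+ cells would remove them but also discard real DCs.

I need CD14 and CD26 stained together, with a CD26 isotype control and CD14 outside the dump channel. Plotting one against the other within the gate separates CD14−CD26+ conventional DCs, CD14+CD26+ DCs and CD14+CD26− macrophages. I will submit three tubes and label only the two CD26+ populations as DCs.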